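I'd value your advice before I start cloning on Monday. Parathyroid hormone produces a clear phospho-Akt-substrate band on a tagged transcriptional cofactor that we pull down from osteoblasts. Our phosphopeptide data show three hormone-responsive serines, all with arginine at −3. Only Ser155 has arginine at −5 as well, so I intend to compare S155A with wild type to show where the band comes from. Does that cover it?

Your band sums the signal from every phosphosite the antibody binds, which can include PKA-type sites missing the −5 arginine. With three basic sites responding, S155A will probably remain positive, though possibly fainter.

Make all three singles, the pairs and the triple now. Blot them beside wild type, with and without hormone, and normalize to recovered cofactor. Score each as its treated-minus-untreated signal over the wild-type difference. A combination that removes induction while leaving a functional protein implicates that set of sites. A surviving S155A band would not rule out Ser155.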